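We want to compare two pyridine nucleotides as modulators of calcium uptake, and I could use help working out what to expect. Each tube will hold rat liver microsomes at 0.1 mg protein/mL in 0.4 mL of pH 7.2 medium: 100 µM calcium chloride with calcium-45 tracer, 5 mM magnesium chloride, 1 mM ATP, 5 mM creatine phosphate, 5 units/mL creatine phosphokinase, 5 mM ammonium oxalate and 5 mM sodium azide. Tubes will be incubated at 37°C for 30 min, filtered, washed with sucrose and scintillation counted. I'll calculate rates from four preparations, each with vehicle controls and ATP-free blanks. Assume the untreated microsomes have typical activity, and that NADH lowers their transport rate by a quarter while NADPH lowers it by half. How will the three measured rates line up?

The main thing to check is whether uptake keeps going for 30 minutes, because a plateau would let the inhibited tubes catch up with the controls. Each tube holds 40 µg of protein and 40 nmol of calcium. At a rough typical rate of 5 to 10 nmol/mg/min, your controls will take up 6 to 12 nmol, or 15 to 30% of the supply. Even allowing for binding by oxalate and ATP, free calcium should stay well above the pump's half-saturating concentration of around a micromolar or less. Depletion would only matter with several times that activity.

Energy should last too. You have 2 µmol of creatine phosphate per tube, while even a generous total ATPase activity of 200 nmol/mg/min would use only 0.24 µmol.

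Vesicle filling would be a real problem without oxalate, since rising luminal calcium would stall net uptake within minutes. Your 5 mM oxalate precipitates calcium inside the vesicles, keeping back-inhibition and leakage low, so accumulation should remain close to linear at this load.

I would therefore expect the measured rates to run vehicle, then NADH, then NADPH, at about 100:75:50 after subtracting the ATP-free blanks. If your control gives 8 nmol/mg/min, for example, NADH should give about 6 and NADPH about 4. Slight curvature might narrow the gaps a little, but the 30-minute endpoint should represent them fairly.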